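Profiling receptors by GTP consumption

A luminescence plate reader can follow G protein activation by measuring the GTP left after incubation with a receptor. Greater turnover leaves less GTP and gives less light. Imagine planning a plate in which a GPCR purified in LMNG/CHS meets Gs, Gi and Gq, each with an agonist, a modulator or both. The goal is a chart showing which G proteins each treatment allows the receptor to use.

The blank entries in such a chart need the most care. Every well contains the same detergent, so neither replicate wells nor positive controls can show whether a blank depends on it.

The effect is known from GTPγS binding with truncated human mGlu5. In LMNG/CHS, adding glutamate to VU0424465 removes the Gs response and leaves Gq active, yet that combination activates Gs in bicelles. Reading luminescence offers no protection, because the receptor's surroundings are unchanged.

Whenever one treatment removes one response, divide a receptor batch between detergent and lipid. Try 12% bicelles of DMPC:CHAPSO at 2.8:1 first. Run the affected G protein and a responding one with no ligand, each ligand and both. Rescue is unproven for other receptors, so confirm that yours remains active in bicelles, and use receptor-free bicelle wells to check the detection chemistry.

If the response reappears, remove the claim of exclusion and judge any remaining preference from the ratios between G proteins in lipid. Label every chart entry with the environment in which it was measured.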